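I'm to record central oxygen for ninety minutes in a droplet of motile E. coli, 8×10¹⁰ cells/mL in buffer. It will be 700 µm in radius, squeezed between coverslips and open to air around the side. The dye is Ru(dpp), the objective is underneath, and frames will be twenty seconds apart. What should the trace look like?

I'll be looking through stuff that interacts with light and is free to move. If it redistributes, the signal will change whether or not the target does. Tumor imaging has that trouble with enzyme-sensing probes: unactivated probe is faintly luminous under excitation, so a gathering puddle looks like growing activity.

What moves here? The cells. With oxygen reaching only about 300 µm, the centre should first brighten as it goes anoxic. Then its bacteria will stop swimming and pile up on the floor, scattering light. The dye will look dimmer, and I'll see an apparent oxygen rebound of unknown size. I could easily mistake that for failing respiration.

So I can't convert the centre while that pile exists, and stirred standards won't mimic it at any density. I'll interleave bright-field images and confirm at high magnification that the core is motionless. It may persist or erode within my recording, so each frame needs its own outline. Wherever it lies, I'll report inferred anoxia, taking numerical values only from the motile shell and checking that they approach zero at its inner edge.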